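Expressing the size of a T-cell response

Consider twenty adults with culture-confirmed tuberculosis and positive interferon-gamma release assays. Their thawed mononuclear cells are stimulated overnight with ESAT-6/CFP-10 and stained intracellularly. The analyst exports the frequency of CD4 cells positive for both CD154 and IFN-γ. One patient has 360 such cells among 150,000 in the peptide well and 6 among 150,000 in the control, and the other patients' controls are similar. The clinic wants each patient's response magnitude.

Background subtraction can mislead when CD154 alone is used to decide who is sensitised. After overnight culture, that marker may appear on many cells regardless of antigen recognition, and the remainder after subtraction can pass for a response. Evidence for this is limited and laboratories report differing experience, so anyone relying on CD154 alone should check it in donors with negative and positive release assays.

Here, every counted cell also makes IFN-γ. Cells expressing only CD154 never enter the gate, and the nearly empty control wells confirm that the troublesome background is absent. Ordinary subtraction is therefore the right way to express magnitude.

Calculate the net percentage as 100 × (stimulated positives/stimulated total − control positives/control total). For this patient, 0.240% minus 0.004% gives 0.236% of CD4 cells. The stimulated frequency is sixty times the control, far beyond counting error. Repeat the calculation for the other nineteen patients, and report the values as net frequencies of CD154 and IFN-γ double-positive cells, with the raw counts beside them.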